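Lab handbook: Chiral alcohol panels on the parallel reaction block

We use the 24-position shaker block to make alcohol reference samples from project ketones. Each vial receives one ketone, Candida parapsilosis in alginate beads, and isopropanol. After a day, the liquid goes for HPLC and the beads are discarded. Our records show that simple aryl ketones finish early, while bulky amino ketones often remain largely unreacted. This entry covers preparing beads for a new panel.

Gel the beads for slow ketones with zinc chloride first. The gelling ion affects catalysis, and fresh zinc beads can take these substrates substantially further than the customary calcium beads. Calcium's advantage comes with repeated reuse, which a disposable panel never needs.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Cool it to avoid heating the cells.
2. Add 4 g lyophilized cells in 20 mL water and stir for an hour. Divide this slurry in two so that both bead types have the same loading.
3. Drip one half into chilled 2% w/v zinc chloride and the other into chilled 2% w/v calcium chloride. Keep both at 1.5–2 mm, because bead size affects diffusion.
4. Cure for 12 hours. Zinc beads remain active after this exposure, so fear of toxicity is no reason to omit them.
5. Wash three times with 50 mM Tris, pH 7.5, to remove excess salt.
6. Load 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol to regenerate NADH. Shake at 30 °C.
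7. Give each ketone a zinc vial, a calcium vial and a free-cell vial. Match biomass and ketone concentration, or loading differences will look like effects of entrapment.
8. Sample at 2, 4, 8 and 24 hours, and check enantiomeric excess. Judge each ketone separately, since an easy standard plateaus similarly in either gel.

The yeast's well-characterized carbonyl reductase is a zinc enzyme that can also oxidize isopropanol, so zinc may support it and viability may matter little. That explanation is untested, and gel permeability could contribute. Nickel and copper are poor substitutes.

The recipe is unoptimized and rests on one strain with little replication, so duplicate important vials. Do not assume this ranking for zinc-independent reductases or glucose-fed panels.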